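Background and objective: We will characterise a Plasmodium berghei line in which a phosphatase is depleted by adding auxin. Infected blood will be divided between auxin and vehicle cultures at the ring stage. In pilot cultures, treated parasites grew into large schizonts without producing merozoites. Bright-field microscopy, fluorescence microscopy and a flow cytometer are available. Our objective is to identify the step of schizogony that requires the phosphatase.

Primary outcomes: We will report two separate proportions, schizonts exceeding ten Giemsa nuclei and schizonts exceeding ten Hoechst foci. Fluorescence alone could conceal a failed final division, because segregated chromosome sets can share an envelope until segmentation.

Sampling: Smears will be taken every two hours until after vehicle cultures mature, with merozoite formation recorded separately. At a shared late time point, aliquots will receive Hoechst 33342 for ten minutes at 37°C for microscopy and cytometry. Three independent experiments will each contribute 100 schizonts per stain and condition, binned as 2–5, 6–10 or more than 10. Disagreement between stains in segmented controls will trigger rescoring.

Decision rules: Auxin will be compared with vehicle within each measurement.

| DNA content | Foci | Giemsa nuclei | Suggested defect |
|---|---|---|---|
| Low | Few | Few | Replication |
| Normal | Few | Few | Segregation |
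| Normal | Many | Few | Final nuclear division |
| Normal | Normal | Normal | Segmentation only |

Limitations: These rules have little direct validation, and crowded nuclei may merge under Giemsa. Assignments will remain provisional until we image the nuclear envelope.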